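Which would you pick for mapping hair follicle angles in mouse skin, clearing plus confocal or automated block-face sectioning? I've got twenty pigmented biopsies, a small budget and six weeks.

I would pick clearing plus confocal, assuming you have access to a microscope. All twenty biopsies can be processed together cheaply, though the melanin needs bleaching.

1. Spend the first week piloting on two samples, ideally spare skin. Fix them flat in 4% paraformaldehyde overnight at 4 °C, with the hair clipped and a notch marking the head end.
2. Dehydrate into methanol and bleach in 5% hydrogen peroxide in methanol overnight, repeating as needed. This destroys fluorescent protein signal, so any reporter will need immunolabelling.
3. Rehydrate and stain with a far-red nuclear dye such as TO-PRO-3, at about 1:1,000 for one to two days.
4. Dehydrate in ethanol, clear in ethyl cinnamate and mount with a spacer, since compression changes the angles.
5. Image at 10× with 3 to 5 µm steps, correcting z for refractive index mismatch, which is substantial with an air objective.
6. Mark each follicle's opening and base in Fiji, and calculate its angle to the local skin surface.

Allow three weeks for the main batch and two for analysis, and compare samples at the same hair cycle stage. Block-face sectioning is the better choice if pigment still hides the bulbs after the pilot and a nearby facility already runs it. In that case, embed spherical fluorescent beads that span several cuts and use their centres to measure and subtract any sideways drift, which can bias follicle angles even when the stack looks smooth.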